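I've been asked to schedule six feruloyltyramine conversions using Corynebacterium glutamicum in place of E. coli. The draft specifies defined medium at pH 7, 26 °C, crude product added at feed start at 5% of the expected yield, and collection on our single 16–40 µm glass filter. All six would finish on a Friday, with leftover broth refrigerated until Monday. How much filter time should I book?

I needn't worry about the new cells being caught in the glass, since they are far smaller than its pores. What makes the timing uncertain is that we supply a powder for the solid to grow on, and later need liquid to drain through that solid. The more grains that share the growth, the smaller each can end up, and a bed of fine grains drains slowly.

Our crude product would provide those grains. With E. coli, that dose tends to give a broth that clogs, probably for this reason, though the evidence is slight and the particles haven't been sized. For our organism it's only a suspicion. If it holds, I'll book too little time and push broth into the weekend, and more than two days at 4 °C also impairs filtration of the E. coli broth.

So I'll make unseeded operation the default and run a pilot before booking. In E. coli, seeds remove the supersaturation spike without improving titer or preventing the temporary respiratory dip, so I have little reason to keep them. I'll let the product overshoot and precipitate unaided, follow off-gas CO2 to see whether these cells recover, and time the filtration of fresh broth. Only if that fails will I try seeds, judging them against an unseeded control by filtration time and recovery. Then I'll stagger the six runs so that each is filtered on the day it ends.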